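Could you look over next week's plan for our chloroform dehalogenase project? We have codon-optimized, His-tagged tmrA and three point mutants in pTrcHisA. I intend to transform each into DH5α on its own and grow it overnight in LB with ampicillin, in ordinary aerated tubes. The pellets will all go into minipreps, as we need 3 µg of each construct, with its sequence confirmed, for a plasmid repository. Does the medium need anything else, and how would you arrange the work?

Your pellets are all going into minipreps, so the only thing these cells have to make is DNA. Your plan is right as it stands.

Culture conditions become demanding when the cells must supply active TmrA, which needs cobalamin and two iron-sulfur clusters. That is when the expression host, a B12 uptake helper plasmid and anoxic handling matter. A plasmid's sequence does not depend on whether its encoded enzyme acquires cofactors, and DH5α is a standard strain for preparing good DNA.

1. On Monday, transform a few nanograms of each plasmid into a separate aliquot of competent DH5α, following the supplier's heat-shock instructions. Let the cells recover in SOC, spread them on LB agar with 100 µg/mL ampicillin, and incubate overnight at 37 °C.
2. On Tuesday afternoon, pick two well-separated colonies per construct, avoiding any small satellites. Put each into 5 mL of LB with the same ampicillin concentration. Shake in air at 37 °C for 12 to 16 hours, without IPTG.
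3. On Wednesday, save a little of each culture as a glycerol stock. Pellet the rest, run your usual spin-column miniprep, and elute in about 50 µL.
4. Measure the DNA concentration and multiply by the volume to get the yield. For example, 3 µg in 50 µL requires 60 ng/µL, and you will want some extra for sequencing. If you fall short, prepare another tube from the same clone.
5. Send an aliquot for the sequencing you planned. Align the reads with your maps, covering the promoter, tag and whole coding region, and choose one correct clone per construct.

Then label the four tubes, attach their maps and resistance information, and send them to the repository.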